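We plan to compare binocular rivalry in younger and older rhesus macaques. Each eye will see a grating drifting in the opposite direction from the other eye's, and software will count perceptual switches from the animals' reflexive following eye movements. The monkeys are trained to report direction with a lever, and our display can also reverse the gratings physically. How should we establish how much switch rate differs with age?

The usual validation is to correlate software counts with reports, but correlation can stay high while differences between individuals shrink. In young adult humans viewing moving dots, at least one optokinetic nystagmus detector overcounts slow switchers and undercounts fast ones. Whether that happens in macaques needs checking.

In both age groups, record lever-reported rivalry and replay with known reversals, from slow to fast. Plot detected rate against lever rate and, separately, against reversal rate. Add the identity line, and look for slow rates above it and fast rates below.

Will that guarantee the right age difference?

No. It can reveal distortion, but you can't count on a fitted correction to recover true rates, so always report the raw ones.

If points follow identity, compare the ages as planned. If both ages share one flattened line, in slope and offset, against each reference, call the difference a probable underestimate. Flattening against the lever alone could be reporting noise. If errors differ with age, the gap could be shrunken, inflated or spurious, so confirm it with another measure before claiming it.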